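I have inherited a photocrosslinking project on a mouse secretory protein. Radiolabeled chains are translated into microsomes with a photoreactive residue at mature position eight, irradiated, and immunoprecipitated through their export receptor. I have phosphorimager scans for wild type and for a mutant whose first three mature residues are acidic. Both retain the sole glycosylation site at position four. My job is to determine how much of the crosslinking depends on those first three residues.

A simple ratio of adducts assumes that only the motif changed. But acidic residues here can block glycosylation with the sequon intact and cleavage normal, while wild type gets its glycan despite co-translational receptor binding next door. The evidence is thin, labs disagree, and some acidic mutants stay glycosylated, so I need to test ours.

I'll make an acceptor asparagine-to-glutamine standard, alone, with the acidic change, and with cleavage blocked. I'll run unirradiated samples on a long gel, with and without proteinase K, and read the protected bands. If our mutant matches the first two standards, about 2–3 kDa under wild type, it is cleaved and lacks the glycan. The third standard shows where failed cleavage would put it. Endo H should then move wild type but leave the mutant alone.

If so, I'll compare both motifs in the glutamine background, after confirming that the intact-motif version still binds and is secreted. Removing the site can itself strengthen crosslinking. Moving our probe to position four would also remove the glycan.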